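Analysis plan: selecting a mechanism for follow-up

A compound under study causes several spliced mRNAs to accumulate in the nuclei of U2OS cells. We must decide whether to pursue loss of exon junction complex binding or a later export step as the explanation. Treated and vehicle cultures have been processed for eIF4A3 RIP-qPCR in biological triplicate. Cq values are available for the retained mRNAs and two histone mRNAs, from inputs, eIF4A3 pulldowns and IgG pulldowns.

RNA reaches an eluate either through the precipitated protein or by sticking to antibody and beads. Histone mRNAs can take both routes, since eIF4A3 and Casc3 bind weakly to intronless transcripts as a group. A compound that lowered target and histone recovery proportionally would leave their ratio flat, wrongly directing us toward a later export step.

The decision will therefore rest on these steps.

1. Convert each pulldown to percent of its own condition's input, using 100 × f × 2^(Cq_input − Cq_IP), with f equal to input volume divided by IP lysate volume.
2. Divide each amplicon's eIF4A3 value by its IgG value. Where IgG is unquantifiable, use the quantification limit and mark the result as a minimum.
3. Compare treatment with vehicle on the log scale, examining both enrichment and percent input.
4. Pursue loss of binding if specific recovery falls reproducibly without a corresponding fall in IgG recovery.

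Some intronless transcripts appear unbound in other laboratories. We will test our histone RNAs for IgG-level recovery and insensitivity to eIF4A3 depletion before describing them that way.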